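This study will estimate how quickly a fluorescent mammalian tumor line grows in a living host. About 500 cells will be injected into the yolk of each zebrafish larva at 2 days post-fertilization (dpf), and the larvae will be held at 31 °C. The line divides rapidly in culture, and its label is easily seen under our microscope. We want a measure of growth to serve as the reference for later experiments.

Pilot the yolk against the perivitelline space, with identical cells and temperature, and image daily without presuming a peak. Yolk burden may rise, hold steady, or decline even when cells thrive elsewhere. Laboratories get different results, so our pilot will determine the site and analysis day.

An endpoint alone can conceal growth. In B16 mouse melanoma at 31 °C, expect about 170% of starting burden three days after injection (250% for tumor-repopulating cells), then an abrupt fall at 5 to 6 dpf. Dexamethasone prevents that fall, which suggests host immunity without proving it.

We will calculate burden, B, as projected area times mean fluorescence intensity, summed over all tumor sites, and verify proportionality to known injected cell numbers. Plots will show 100 × B(t)/B(0) against both larval age and time since injection.

If the pilot peaks, we will fix that day and report B(peak)/B(0) for net growth and B(final)/B(peak) for persistence, since one fitted rate would mix proliferation with loss. Otherwise, we will report B(final)/B(0). Any drop will prompt testing a tolerated dexamethasone dose against vehicle.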